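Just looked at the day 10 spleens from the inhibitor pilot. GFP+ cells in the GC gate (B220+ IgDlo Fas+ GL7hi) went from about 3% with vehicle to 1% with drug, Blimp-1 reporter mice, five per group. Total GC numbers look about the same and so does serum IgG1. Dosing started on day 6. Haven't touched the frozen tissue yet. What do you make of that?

My best bet is that the drug reduces plasma cell differentiation within the GC while leaving the GC itself intact. With similar GC totals, that is roughly a threefold fall in absolute GFP+ GL7hi numbers, which is encouraging if the individual mice separate well. Unchanged serum IgG1 doesn't argue against it, because day 10 antibody is largely extrafollicular and IgG1 made before dosing persists for days.

Your gate catches mainly the early stages, though, because GC cells appear to lose GL7 as Blimp-1 rises. Faster GL7 loss could therefore look like reduced differentiation. Another alternative is that you've lost extrafollicular plasmablasts that spill into the gate, since early ones can retain B220 and GL7. The drug could also be killing newly formed Blimp-1+ cells or simply dimming the reporter. Faster exit from the GC is possible but less likely.

Start with the files you have. Check singlets and event counts, then plot GL7 against GFP on all B220+ IgDlo Fas+ cells. Count GL7+ dim, GL7+ bright and GL7-low or negative bright cells separately, leaving out GL7-negative dim cells, which are probably extrafollicular. A fall in all three supports reduced output, while a gain in GL7-low bright cells suggests a shift out of your gate. Their GC origin is inferred, so check some for V gene mutations in the repeat.

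Backgate the GFP+ cells, and see whether the difference survives a tighter B220-high gate. Then compare GFP intensity and conventional plasmablast numbers. A loss confined to the GC fractions supports a selective effect, a loss everywhere suggests general plasma cell inhibition or toxicity, and a downward shift in GFP suggests reduced expression.

Next, stain sections for IgD, Bcl6, IRF4 and CD138, with cleaved caspase-3 on an adjacent section. Count IRF4-bright cells inside GCs, at the border with the T zone and in the red pulp, blinded and averaged per mouse. Fewer inside GCs would confirm the result independently of the reporter. More apoptosis would favor killing, although rapid clearance makes a negative weak evidence. If the tissue was frozen unfixed, expect poor GFP and rely on IRF4.

For the repeat, I'd dose from day 10 to 14, when the extrafollicular wave is waning, and add CD38, CD138 and intracellular IRF4. Include a 24-hour treatment group to catch early effects, and measure high-affinity antibody and marrow ELISpots around days 21 to 28. If differentiation and survival remain hard to separate, titrate the drug in B cell cultures, adding it before or after plasmablasts form.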